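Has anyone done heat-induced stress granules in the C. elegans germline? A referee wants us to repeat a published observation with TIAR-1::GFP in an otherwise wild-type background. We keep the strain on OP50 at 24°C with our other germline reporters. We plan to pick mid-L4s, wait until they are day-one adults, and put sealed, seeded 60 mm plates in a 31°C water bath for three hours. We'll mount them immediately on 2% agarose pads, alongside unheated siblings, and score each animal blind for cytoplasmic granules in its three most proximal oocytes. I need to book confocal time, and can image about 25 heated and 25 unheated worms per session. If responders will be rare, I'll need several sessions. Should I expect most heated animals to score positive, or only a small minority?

TIAR-1 is a core stress granule protein, and heat represses translation and releases the mRNA on which it condenses. That is a general cellular response, so I would expect similarly staged, genetically matched animals to behave much alike once the stress is sufficient. What I need to decide is whether anything here leaves them below that threshold.

The 24°C culture temperature gives me the most pause, since warm rearing could increase heat tolerance and makes the step only seven degrees. Still, 24°C is within the normal growth range and is commonly used to keep germline transgenes expressed, while 31°C is well beyond the range that supports fertility. Three hours is a sustained exposure. Some acclimation is possible, but I see no grounds for expecting it to abolish the response in most animals. Slow warming does not worry me much either, because a sealed 60 mm plate in water should equilibrate in a small fraction of that time.

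Could the granules disappear before scoring? They are reversible, but mounting is immediate, so the main opportunity for recovery would be a long wait on the slide. Such a wait could also stress the controls into forming granules. Starvation and oocyte arrest after sperm depletion can produce granules too, but fed day-one hermaphrodites should have neither problem, and the unheated siblings will show the background, including any signal in ordinary P granules. The proximal oocytes are large and easy to identify, and scoring three per animal makes a real response hard to overlook.

I therefore expect most heated animals to score positive, clearly above their unheated siblings. I am fairly confident of a majority, though not of an exact percentage, and would book one session of 25 heated and 25 unheated worms rather than several to hunt for rare responders. I would stagger the heating in small batches so that each slide is imaged promptly.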